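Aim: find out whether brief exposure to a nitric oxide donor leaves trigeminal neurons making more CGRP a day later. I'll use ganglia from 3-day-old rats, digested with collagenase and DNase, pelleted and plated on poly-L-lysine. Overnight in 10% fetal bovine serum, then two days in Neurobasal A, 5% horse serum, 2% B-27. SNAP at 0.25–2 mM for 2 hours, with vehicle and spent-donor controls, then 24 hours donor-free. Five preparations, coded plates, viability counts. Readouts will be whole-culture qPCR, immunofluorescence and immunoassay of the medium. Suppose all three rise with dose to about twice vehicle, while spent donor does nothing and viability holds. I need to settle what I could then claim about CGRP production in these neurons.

My first question is which cells would be making the signal. Nothing in this preparation removes satellite glia, Schwann cells or fibroblasts, and serum lets them multiply, so they could outnumber the neurons. To explain the result, though, they would have to supply about as much extra CGRP as the entire vehicle culture makes. Peptidergic neurons express it so strongly relative to glia that this is unlikely, and glial production wouldn't explain brighter neuronal cell bodies. I'd use primers specific to the CGRP splice form, since Calca also encodes procalcitonin, and score staining in cells positive for a neuronal marker.

Could I be mistaking release for production? Emptying existing stores would raise the medium signal, but would tend to lower cellular staining and wouldn't itself raise mRNA. With all three rising, and the medium collected after washout, that explanation fails.

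Glia could still sense the nitric oxide and signal to the neurons. That is plausible, but it would change the route without changing which cells make more peptide.

So I could claim that two hours of SNAP dose-dependently increases CGRP expression and output in cultured neonatal rat trigeminal neurons over the following day, with the readouts reaching about twice vehicle. The inactive spent donor supports nitric oxide or related reactive species as the cause, and stable viability argues against leakage or selective survival. I'd describe these as mixed ganglion cultures, leaving open whether the action on neurons is direct and whether it occurs at physiological nitric oxide levels.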